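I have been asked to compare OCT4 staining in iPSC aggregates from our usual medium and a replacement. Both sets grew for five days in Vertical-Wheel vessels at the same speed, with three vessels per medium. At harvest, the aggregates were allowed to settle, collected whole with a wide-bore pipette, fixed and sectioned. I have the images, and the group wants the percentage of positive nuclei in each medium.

Could the harvest have lost cells unnoticed? That worry arises when aggregates from a new medium are stirred hard in enzyme, where many cells can lyse while the remainder look healthy. It would call for checking recovery against a gently dissociated sample.

These aggregates went into fixative intact, so they never met that step, and there is no dissociation loss to measure. I will score the sections as usual: blind the images, apply one threshold, and divide OCT4-positive nuclei by all nuclei. Then I will compare the media with each vessel as one replicate.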